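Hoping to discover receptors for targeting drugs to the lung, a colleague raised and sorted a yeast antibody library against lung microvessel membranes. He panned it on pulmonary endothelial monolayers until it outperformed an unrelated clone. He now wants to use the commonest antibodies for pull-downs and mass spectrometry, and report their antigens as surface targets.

His receptor list could consist largely of extracellular matrix proteins. Both the immunogen and the monolayers can contain matrix, and antibodies to it also outperform an unrelated clone. Before any pull-downs, he should repan the original sorted pool, starting every round on decellularized matrix from those endothelial cells and passing only unbound yeast to live cells. Collagen alone lacks too many antigens to substitute. He should track the fraction of applied yeast recovered from each substrate, and choose antibodies only when recovery on cells far exceeds that on matrix.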